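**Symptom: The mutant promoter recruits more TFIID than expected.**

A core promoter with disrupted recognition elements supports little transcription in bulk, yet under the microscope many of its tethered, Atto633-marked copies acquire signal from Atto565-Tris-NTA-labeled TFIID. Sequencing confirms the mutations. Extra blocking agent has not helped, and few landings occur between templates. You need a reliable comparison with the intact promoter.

**Possible cause:** The protein's label may be sticking to Atto633. Such events occur only at templates, so they survive background subtraction and make promoters seem more similar. This interaction has been described qualitatively on a polystyrene coating, and its size is unknown. PEG would not be expected to prevent contact between dyes.

**Remedy:** Detach the mapping dye before adding TFIID. Bleaching is unreliable because its products remain on the DNA.

1. Rebuild both templates with an NdeI site about six bases from the labeled primer's 5′ end. Verify a single cut that preserves the full footprint.
2. Record templates and fiducial beads using minimal exposure.
3. Digest on the stationary stage, lasers off, for long enough that spot loss plateaus in a pilot.
4. Flush, reimage, correct drift, and exclude persistent spots.
5. Begin acquisition, inject TFIID, and analyze the mapped locations.

**Confirmation:** Test cut and uncut mutant templates with labeled TFIID and with label alone. Fewer events after cutting implicate the dye, provided staining shows that DNA remains. If nothing changes, omit digestion and consider real nonspecific DNA binding.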